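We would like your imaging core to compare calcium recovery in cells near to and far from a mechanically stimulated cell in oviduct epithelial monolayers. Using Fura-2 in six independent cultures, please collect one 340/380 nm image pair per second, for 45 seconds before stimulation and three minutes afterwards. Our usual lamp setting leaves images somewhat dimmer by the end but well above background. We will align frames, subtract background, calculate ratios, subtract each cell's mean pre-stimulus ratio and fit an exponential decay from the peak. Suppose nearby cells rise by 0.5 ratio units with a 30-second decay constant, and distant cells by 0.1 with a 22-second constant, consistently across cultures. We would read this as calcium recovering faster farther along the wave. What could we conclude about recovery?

The comparison sets a large response against one five times smaller, so the concern is any error that weighs differently on the two. Sampling once per second easily resolves these decays, and three minutes covers six of the longer time constants. Alignment addresses movement, while consistency across six cultures argues against noise, though not against a shared bias.

The dimming needs more thought. A ratio cancels signal loss only if both channels fall proportionally. Fura-2 photobleaching can leave fluorescent products with altered calcium sensitivity, so the ratio can drift even when images remain well above background. Subtracting the pre-stimulus mean removes an offset but leaves that drift.

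How much would matter? Thirty seconds after a peak of 0.1, a 30-second decay leaves 0.037 and a 22-second decay leaves 0.026. The gap is only about 0.01 ratio units. A downward drift of roughly 0.01 per minute could therefore produce much of the proposed effect, while disturbing the nearby cells' fit only about a fifth as much. The actual size and direction of any drift are unmeasured, but 45 seconds of baseline would constrain it poorly, and using the same lamp setting would reproduce it in every culture.

Amplitude also matters because the ratio is not linear in calcium. If the larger responses approach dye saturation, their early decline will be compressed, again making nearby cells look slower.

As planned, the result would show that the ratio decays faster in distant cells, but would not establish faster calcium recovery. I would support the experiment with two additions. First, record unstimulated fields from each culture for the full 225 seconds under identical illumination, reducing exposure if they drift and correcting for any remainder before fitting. Second, calibrate the ratios and fit calcium concentration. If the difference survives, the authors can conclude that the smaller, distant responses recover faster, without attributing this to distance itself.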